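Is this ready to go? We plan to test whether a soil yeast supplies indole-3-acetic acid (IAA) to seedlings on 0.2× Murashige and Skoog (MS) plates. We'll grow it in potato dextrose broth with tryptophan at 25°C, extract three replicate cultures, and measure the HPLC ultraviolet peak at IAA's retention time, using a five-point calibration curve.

Best answer: Retention time is carrying your whole identification. A detector sums whatever reaches it together, and replicates just repeat that sum. People engineering leaves to make the drug precursor taxadiene meet this when a native compound emerges almost simultaneously and passes for increased yield. Any yeast metabolite eluting with IAA would similarly raise your estimate, and might persuade you that the seedlings receive auxin when they don't.

I'd change the culture step as well. Trichoderma strains that make IAA in broth can give none detectable in dilute MS, even with tryptophan, while still inducing lateral roots. They can also make metabolites that accompany IAA on silica. The medium effect is unexplained, and neither problem is established for your yeast, so check both.

Grow it in liquid 0.2× MS beside broth, with and without 10 mM tryptophan, and include uninoculated flasks. Collect the peak, run it on silica beside IAA, and stain with van Urk and Salkowski reagents. It should match in position and colour and increase with tryptophan. Test the extracts on DR5::GUS auxin reporter seedlings for 24 hours too. If only broth is positive, report that the yeast can make auxin, but that production in your plant medium is unsupported.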